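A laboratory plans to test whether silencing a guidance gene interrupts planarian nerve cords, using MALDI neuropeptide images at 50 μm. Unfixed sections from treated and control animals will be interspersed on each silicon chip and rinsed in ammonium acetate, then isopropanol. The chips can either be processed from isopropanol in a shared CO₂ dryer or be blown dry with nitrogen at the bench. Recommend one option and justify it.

Model answer: Differences between runs are the obvious worry, but both groups share every chip. What matters more is that one option lets liquid evaporate from a delicate network when the outcome being scored is whether that network is broken. Evaporation from pores creates a capillary pressure of roughly 2γ/r, where γ is surface tension and r is pore radius. In very fine pores this is substantial even for liquids of low surface tension, and it does not depend on drying speed.

Isopropanol in a 100 nm radius pore would exert about 0.4 MPa, which probably explains why rinsed planarian sections crack under nitrogen, and in a desiccator too. A crack across a cord mimics the predicted defect, even with 50 μm pixels. Breaks would be overcounted, and those in controls could obscure a real effect of the gene.

The laboratory should use the CO₂ dryer. Supercritical drying directly from isopropanol eliminates the liquid–gas interface and minimizes cracking, while neuropeptides remain detectable and localized. After the 30 s isopropanol rinse, each chip goes immediately under isopropanol in the chamber. Liquid CO₂ is admitted slowly and purged through for 4 min. The chamber is held above 1200 psi and 31 °C for 4 min, then bled slowly while warm. Because some tissue may still be lost, each apparent interruption should be checked against photographs taken before rinsing and after drying.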